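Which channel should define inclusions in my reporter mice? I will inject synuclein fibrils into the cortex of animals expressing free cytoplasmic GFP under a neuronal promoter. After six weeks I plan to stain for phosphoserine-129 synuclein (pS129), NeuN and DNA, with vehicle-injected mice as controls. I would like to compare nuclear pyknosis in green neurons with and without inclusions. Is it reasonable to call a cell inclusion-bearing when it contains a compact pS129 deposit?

Most people would start by thresholding pS129 inside the green cells, and that is the right choice here.

The occasion for questioning it arises when GFP is fused to synuclein. In seeded cortex strongly overexpressing the A53T fusion, occasional green inclusions can lack pS129, often in pyknotic cells, so a double-positive rule may overlook some death. Scoring the green channel independently makes sense there because the tagged protein enters the aggregates.

Your GFP is free. It fills the cytoplasm and is not recruited into inclusions, so a bright green spot is no evidence of aggregated synuclein. Use that channel to outline cells.

Set the pS129 threshold on vehicle-injected tissue and hold it constant. Confirm neuronal identity with NeuN, check through the image stack that each deposit is inside the cell, and score nuclear shape with pS129 hidden. Calculate pyknotic fractions per mouse for neurons with and without deposits, describing them as a six-week snapshot because cleared cells are absent. Go ahead with pS129 as your inclusion marker.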